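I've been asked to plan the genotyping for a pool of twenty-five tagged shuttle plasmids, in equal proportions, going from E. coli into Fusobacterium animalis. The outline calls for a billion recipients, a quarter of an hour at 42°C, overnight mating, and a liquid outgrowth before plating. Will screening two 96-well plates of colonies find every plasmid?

Those wells sample whatever survived an earlier, narrower step. Growth after a bottleneck adds copies without adding variety, and I can't assume a stress widens the bottleneck just because it does in other bacteria.

Mine is the mating. At the untreated rate of 10^-8 to 10^-7, I'd have 10 to 100 founders, against the 155 or so needed for 95% confidence. I could fill both plates with siblings and think I had screened deeply.

The effort belongs upstream, then. That heat exposure gives no significant benefit in the one F. animalis strain with evidence, while ethanol gives an unexplained rise of about fourfold. I'll treat recipients with 12% ethanol for 15 minutes, wash, and only then add donor, keeping untreated portions to compare total yield. I'll spread 2 × 10^10 recipients over separate matings, plate without outgrowth, and pick across all of them until every tag turns up.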